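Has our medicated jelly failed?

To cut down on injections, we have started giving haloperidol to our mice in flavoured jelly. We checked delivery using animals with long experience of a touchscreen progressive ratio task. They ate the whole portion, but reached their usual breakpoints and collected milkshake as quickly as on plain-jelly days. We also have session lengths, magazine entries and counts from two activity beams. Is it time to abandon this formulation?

A mouse's spontaneous movement can be more sensitive to a dopamine antagonist than its well-learned responses to cues. Your jelly could therefore be delivering active drug without shifting breakpoint. Quick milkshake collection does not settle the matter, because that trip is highly trained too.

Work out front beam breaks, rear beam breaks and magazine entries per minute for every session. Raw totals mix activity with how long the mouse kept working. Pair each animal's medicated sessions with its plain-jelly sessions from the same run.

Lower rates alongside a steady breakpoint would indicate that the formulation is doing something. A decline in every zone suggests general motor suppression, whereas one confined to the screen end suggests less engagement with the task. In either case, try a longer gap between eating and testing before adding drug or discarding the recipe.

Support for this ordering is limited, so verify it for your drug and route. If the rates are also unchanged, measuring plasma haloperidol will tell you more directly whether it was absorbed.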